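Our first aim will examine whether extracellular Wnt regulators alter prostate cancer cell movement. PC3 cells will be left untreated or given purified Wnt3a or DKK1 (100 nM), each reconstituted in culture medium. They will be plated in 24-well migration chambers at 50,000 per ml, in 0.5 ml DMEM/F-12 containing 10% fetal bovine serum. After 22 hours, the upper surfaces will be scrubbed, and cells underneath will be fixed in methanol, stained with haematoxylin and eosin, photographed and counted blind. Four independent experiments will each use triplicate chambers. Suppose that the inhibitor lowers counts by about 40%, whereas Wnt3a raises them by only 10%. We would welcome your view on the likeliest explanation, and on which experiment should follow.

Fewer cells underneath could reflect killing, but DKK1 would have to remove roughly 40% of them within 22 hours. That is implausible for a protein that blocks the LRP5/6 co-receptors, is already secreted by PC3 cells and is given here in 10% serum. Reduced migration is the reasonable reading.

A large response to inhibition with little response to added ligand suggests that the pathway is already contributing nearly all it can. The likeliest explanation is therefore that endogenous Wnt signalling supports migration at close to its maximal effect. Next, test whether stabilized β-catenin, acting downstream of the receptors, restores migration under DKK1, with a TCF reporter to confirm inhibition and rescue.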